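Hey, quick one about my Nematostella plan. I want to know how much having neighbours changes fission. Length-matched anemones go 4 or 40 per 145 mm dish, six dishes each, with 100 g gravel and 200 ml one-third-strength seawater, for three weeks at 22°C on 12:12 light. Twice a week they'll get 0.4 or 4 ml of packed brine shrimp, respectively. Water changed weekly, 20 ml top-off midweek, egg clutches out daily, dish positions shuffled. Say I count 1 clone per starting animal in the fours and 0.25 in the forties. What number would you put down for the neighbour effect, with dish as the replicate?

The clone count records fission and the survival of the resulting fragments. It responds to anything that changes feeding, growth or health, so the question is what else differs between the dishes. Food per animal is matched, but food per volume of water is ten times higher in the forties.

The size of that load matters. As a rough estimate, 4 ml of packed brine shrimp contains a few tenths of a gram of dry matter and 20 to 30 mg of nitrogen. Two feeds put 40 to 60 mg into about 200 ml between changes. Whether the shrimp are digested or rot, much of this becomes ammonia. Even a quarter would give roughly 50 to 75 mg of ammonia nitrogen per litre, against a tenth of that in the fours. With a few percent un-ionised near pH 8, this is well within the range that harms aquatic invertebrates. Decay would also draw down oxygen around animals in the gravel.

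Nematostella is hardy, but it need only feed or grow less for fission to fall. The gravel is unlikely to nitrify such a load within three weeks, and the 20 ml top-off removes nothing. If the anemones were entirely indifferent to neighbours, fouling alone could plausibly produce a fourfold gap, and all six dishes would reproduce it.

No number can therefore be assigned to neighbours from this design. The counts would show 0.75 fewer clones per starting animal, a 75% reduction, for crowding and tenfold waste loading combined, with fouling likely to contribute substantially. To isolate neighbours, keep both densities in mesh-sided dishes in shared, well-filtered water, or exchange water often enough to keep measured ammonia low in both. Adding groups of four kept in water from the forties would show how much of the drop the water alone causes.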